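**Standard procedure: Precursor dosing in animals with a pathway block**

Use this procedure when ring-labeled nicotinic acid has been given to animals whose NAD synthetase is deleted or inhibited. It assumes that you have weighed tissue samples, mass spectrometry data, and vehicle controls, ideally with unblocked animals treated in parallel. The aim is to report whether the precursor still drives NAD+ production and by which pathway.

1. Trace the labeled atoms through every possible route before analyzing anything. BST1 can exchange the base of nicotinic acid riboside (NAR) for the body's nicotinamide, making unlabeled nicotinamide riboside (NR). NR enters NAD+ beyond the block, so an incorporation assay alone can give a false negative.
2. Determine the quantity of every NAD+ isotopologue per tissue mass, with natural abundance corrected. Always include M+0, since it may hold practically the whole effect.
3. Take the difference between dosed and vehicle means within each background. Do this for total, labeled, and unlabeled NAD+, attaching confidence intervals to distinguish changes from noise.
4. **Accept a rise in the total as a response, with or without label.** Pool size does not depend on whose ring was used.
5. Assign the pathway afterward. Labeled gains usually mean ring retention, although exchange with labeled nicotinamide can imitate this. Unlabeled gains favor exchange only alongside rising labeled NAR and unlabeled NR, because slower degradation also enlarges the pool.
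6. Restrict conclusions to your dose and tissue, as the bypass has had little testing. To establish BST1 dependence, check that removing it erases the gain.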